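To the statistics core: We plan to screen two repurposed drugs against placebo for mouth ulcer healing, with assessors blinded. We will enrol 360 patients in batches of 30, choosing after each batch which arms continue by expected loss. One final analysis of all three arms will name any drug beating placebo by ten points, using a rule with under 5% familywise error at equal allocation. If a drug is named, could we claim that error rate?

Reply: Hopeful scoring is the usual worry with ulcers, but your assessors won't know who took what. I would look instead at how early results decide which groups go on being measured, while every group stays in the final comparison.

Chance extremes normally fade as observations accumulate. When sampling goes only where it might change a decision, a group that looks settled can stop receiving observations, and its extreme value survives to the end. That is probably why dropping by expected loss raises false positives, although the explanation is untested.

Your first choice rests on ten patients per arm. A useless drug could start well, be dropped as convincingly good, and still be named. An unlucky placebo arm could also be dropped, flattering both drugs. So you couldn't claim the 5%, and might send an ineffective drug on to a confirmatory trial.

Dropping can push familywise error over target even with the total and final rule unchanged. Before recruiting, check that a single-stage trial of 360 has adequate power and some type I error to spare. Then simulate it with dropping and neither drug working. Enlarge the first stage from 30 to 60, 90 and onward until familywise error is at most 5%, and recheck power. Only then tune a threshold for early stopping, if you want one. Validate the finished design on 5,000 fresh trials per scenario, and quote that error rate.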